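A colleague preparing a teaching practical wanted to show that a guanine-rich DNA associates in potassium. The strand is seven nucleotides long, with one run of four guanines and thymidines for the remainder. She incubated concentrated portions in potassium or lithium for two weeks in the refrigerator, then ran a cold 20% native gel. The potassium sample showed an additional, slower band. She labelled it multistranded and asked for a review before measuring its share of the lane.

Her label is sound, and she can go on to quantify the band.

Slow migration becomes ambiguous when a strand can build a quadruplex by itself. DNA with four runs of two guanines can do so, and one arrangement of its loops makes the monomer run behind unfolded material. Her strand has only one guanine run and seven nucleotides altogether. It cannot supply the four sides of a tetrad stack or the loops connecting them. Any quadruplex it forms must contain several strands, so exchange experiments and imino shift analysis are unnecessary for this label.

The routine analysis is enough:

1. Identify the free strand from the lithium lane. Allow for a small offset, because unfolded DNA runs slightly faster in lithium than in potassium.
2. Check that the upper band is distinct and has entered the gel. Material caught in the well should be recorded separately.
3. Capture an image in which neither band saturates the detector, and subtract the nearby background from each.
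4. Divide the upper band's intensity by the sum of the upper and lower intensities. This estimates the fraction of strands assembled. Stains can respond differently to folded and free DNA, so describe it as an apparent fraction unless the response has been calibrated.
5. Record the strand concentration, salt, temperature and incubation time. Assembly from separate strands is slow and depends strongly on concentration, so the class must use the same conditions to see a similar result.

The caption can say that the oligonucleotide forms a multistranded complex in potassium. Four strands is the expected arrangement for this kind of DNA, although band position does not measure that exact number. Her practical only claims association, and the gel supports it.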